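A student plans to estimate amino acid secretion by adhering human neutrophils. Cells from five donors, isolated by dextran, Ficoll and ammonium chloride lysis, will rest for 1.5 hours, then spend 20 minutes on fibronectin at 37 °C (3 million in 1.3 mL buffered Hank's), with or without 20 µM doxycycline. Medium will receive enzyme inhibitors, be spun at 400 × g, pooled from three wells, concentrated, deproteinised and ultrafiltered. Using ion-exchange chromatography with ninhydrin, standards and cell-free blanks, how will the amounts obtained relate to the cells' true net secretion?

Ion-exchange chromatography separates free amino acids, and ninhydrin colour, calibrated against standards, gives the amount of each. The gentle spin removes cells intact, inhibitors limit further protein breakdown, and blanks account for reagent background. What is measured is therefore release minus reuptake over the 20 minutes.

Damaged cells could also contribute, but how much? Three million neutrophils hold roughly 1 µL of cell volume, so an amino acid at about 1 mM inside amounts to roughly 1 nmol per well. Rested neutrophils should tolerate 20 minutes in buffered Hank's, and 20 µM doxycycline is unlikely to kill them in that time. Even 2% lysis would release only about 20 pmol per well, near the detection limit for ninhydrin and similar in both groups. Only an exceptionally concentrated solute, notably taurine, would gain an appreciable background.

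The blank-corrected amounts should therefore approximate true net secretion, running somewhat low because of losses during concentration, deproteinisation and filtration. Those losses affect both treatments alike, so the doxycycline comparison within each donor remains fair.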